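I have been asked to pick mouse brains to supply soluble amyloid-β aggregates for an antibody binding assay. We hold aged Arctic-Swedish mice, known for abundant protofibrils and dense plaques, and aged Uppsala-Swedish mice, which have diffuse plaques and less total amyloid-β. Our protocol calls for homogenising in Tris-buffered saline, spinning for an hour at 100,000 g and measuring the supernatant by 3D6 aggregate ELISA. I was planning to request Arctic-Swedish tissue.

Could the diffuse plaques make Uppsala-Swedish the richer source? That can happen after a 16,000 g spin, probably because homogenisation breaks loose deposits into fragments that stay suspended and add to the signal. But our spin is 100,000 g, which sends that large material to the pellet. I am collecting only the aggregates that remain soluble at high force, and the protofibril-rich line is a sound source of those. I will request Arctic-Swedish brains as planned, follow our protocol and set the working dilution with the usual dilution series.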